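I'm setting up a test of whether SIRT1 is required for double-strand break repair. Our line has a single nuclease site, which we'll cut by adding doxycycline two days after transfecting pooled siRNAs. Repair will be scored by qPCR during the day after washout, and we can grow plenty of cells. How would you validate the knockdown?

Start from the fact that you're using an incomplete block on something very small. Whether a remainder is negligible depends on the scale of what you measure. Electrophysiologists meet this when they swap chloride for gluconate to abolish an anion current: gluconate still crosses the channels a little, enough to distort the tiny cation currents they wanted.

Your siRNAs will also leave something behind, and one break probably needs only a few SIRT1 molecules. Any repair defect could be understated or hidden, leading you to call the protein dispensable. Total SIRT1 can drop sharply, and p53 acetylation rise, while occupancy at the break falls only modestly or builds up late.

I would therefore validate by ChIP for SIRT1 and its substrate mark H4K16ac. Harvest before doxycycline, at washout, and 4, 16 and 24 hours later, taking western and repair samples from the same material. Amplify next to the cut and at a distant locus, and include IgG and total histone controls. Adjust the timing using identically transfected non-targeting cells, since transfection may shift recruitment. You want occupancy near background and acetylation high for the entire course. Late SIRT1 with declining acetylation suggests residual activity, in which case try a degron or knockout and repeat the ChIP.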